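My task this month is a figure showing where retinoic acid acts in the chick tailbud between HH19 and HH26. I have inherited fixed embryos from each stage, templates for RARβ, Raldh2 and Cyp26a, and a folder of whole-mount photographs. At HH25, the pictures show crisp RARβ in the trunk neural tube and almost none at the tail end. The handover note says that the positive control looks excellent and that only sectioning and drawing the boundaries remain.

I cannot draw those boundaries from RARβ. At HH24/25 the tailbud expresses Raldh2, has lost Cyp26a and releases retinoic acid, but this particular target remains weak. The excellent control vouches for the probe without telling me whether tailbud cells turn the gene on.

The map should come from Crabp2. Its response elements are direct repeats separated by one or two bases, compared with five for RARβ. Different receptor combinations may read them, though that is unproven.

First, I will make an antisense probe from the coding region, roughly 414 bases plus short flanks, and confirm that the template is not Crabp1.

Second, I will hybridise the stage series, staining matched siblings for Raldh2 and Cyp26a to locate synthesis and breakdown. RARβ becomes a comparison panel.

Third, I will cut medial sagittal, lateral sagittal and transverse sections. Mesoderm progenitors and the neural and notochord parts of the chordoneural hinge each get their own score. At HH19-22 I expect stained progenitors and a blank hinge. By HH24 the neural hinge and most medial progenitors should join in, with a few distal notochord cells following by HH26.

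Fourth, I need fresh eggs, because the figure depends on showing that this local stain requires retinoic acid. Matched HH19-22 tailbuds will spend 24 hours in culture with vehicle, 5 µM RAR and RXR antagonists, 1-10 µM disulfiram, or 100 nM all-trans retinoic acid. I will develop them together. The antagonists should weaken staining in roughly three quarters, and blocking synthesis with disulfiram should weaken it too. Added retinoic acid should strengthen it, but that counts for less, since an inducible gene could normally be driven by something else.

The expected pattern rests on small, qualitative samples, so these controls belong in the figure. My legend will say that staining does not give concentration and that Crabp2 could miss some responding cells.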